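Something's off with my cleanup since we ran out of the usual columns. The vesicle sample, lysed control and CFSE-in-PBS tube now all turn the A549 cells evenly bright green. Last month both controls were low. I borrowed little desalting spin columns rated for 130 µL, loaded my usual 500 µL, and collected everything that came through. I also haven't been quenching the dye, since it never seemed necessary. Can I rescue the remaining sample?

Probably, yes. The columns were loaded to nearly four times their capacity, so free CFSE came through, entered the cells and labeled them evenly. Your old columns were removing enough dye to hide the lack of quenching. The vesicles themselves should be fine.

1. Quench the remaining sample and both controls with Tris, pH 7.5 to 8, at about 50 to 100 mM final for 15 to 30 minutes at room temperature. Avoid BSA here, since labeled albumin passes through desalting columns.
2. Clean each again, ideally on your usual columns. Otherwise, split each across fresh, PBS-equilibrated spin columns at no more than 100 µL apiece, and repeat with a second fresh set. Quenching alone won't remove the dye.
3. If columns are short, use a 100 kDa centrifugal filter with three or four PBS washes, accepting some loss and never spinning it dry.
4. Recount the particles, then test a little on fresh A549 cells alongside both controls. You want the controls back at last month's levels and a punctate vesicle signal.

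To spare your sample, try the cleanup on the CFSE-in-PBS tube first, keeping the vesicles dark at 4 °C for a day or two. If that control stays bright after another cleanup, wait for the proper columns. The wells already dosed can't be used to measure uptake.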